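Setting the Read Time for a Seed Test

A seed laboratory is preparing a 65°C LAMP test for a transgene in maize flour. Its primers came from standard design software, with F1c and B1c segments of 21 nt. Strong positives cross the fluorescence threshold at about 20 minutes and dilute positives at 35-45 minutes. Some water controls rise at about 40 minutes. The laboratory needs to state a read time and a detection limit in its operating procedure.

A read time is useful only if it separates weak positives from blanks. Here they overlap, so stopping at 30 minutes would sacrifice the dilute samples. The inner primers should be revised before either figure is fixed.

LAMP often becomes faster or cleaner when both F1c and B1c are much shorter than the customary 20-22 nt. These segments form stems within a single strand, which probably explains why they function despite low calculated melting temperatures (Tm). Shorter primers may also interact less.

Leave F2, B2 and the outer and loop primers unchanged. Remove bases from the 5′ ends of both stems to make four FIP/BIP pairs, calculating nearest-neighbor Tm for each stem alone.

| Pair | Length of each stem | Approximate Tm |
|---|---|---|
| A | 17 nt | 57°C |
| B | 15-16 nt | 52°C |
| C | 14 nt | 47°C |
| D | 12 nt | 40°C |

AT-rich stems need extra bases. Pair D matters because some sets become clean only at that extreme, although going down to about 10 nt tends to slow amplification. Screen the complete primers strictly for dimers.

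Incubate replicate positives and no-template controls for 90 minutes. Classify each pair by its worst control, in descending order of merit: minimal signal, weak endpoint signal, amplification after 45 minutes, or amplification before 45 minutes. Select the fastest pair in the best class reached. All four must be tested because performance varies irregularly with length. If none is clean, change the target site.

Next, run about 20 negatives and a replicated dilution series in flour extract. Place the read time after the weakest reliably detected positives and comfortably before any negative rises, and report the detection limit at that time. The stem ranges rest on limited evidence, and trimming has no established effect on sensitivity, so the limit must be measured with the final primers.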